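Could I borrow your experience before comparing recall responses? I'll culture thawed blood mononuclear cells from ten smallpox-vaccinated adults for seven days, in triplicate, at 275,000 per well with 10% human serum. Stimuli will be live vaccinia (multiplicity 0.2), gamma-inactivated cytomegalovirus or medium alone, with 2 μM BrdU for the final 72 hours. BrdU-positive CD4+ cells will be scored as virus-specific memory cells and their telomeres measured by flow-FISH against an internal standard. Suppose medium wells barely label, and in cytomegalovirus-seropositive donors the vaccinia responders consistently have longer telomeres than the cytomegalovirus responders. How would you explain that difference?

I'll follow the cells from blood to telomere signal. Thawing and culture leave behind cells that die or cannot divide, and BrdU marks only those replicating during the last three days. This probably excludes the most differentiated, short-telomere cytomegalovirus cells, which would narrow your difference.

Could naive or unrelated cells enter the vaccinia gate, bringing long telomeres with them? Quiet medium wells don't exclude virus-induced bystander division. However, these cells would need to form a substantial share of the gate. Vaccinia is not a general T-cell mitogen, specific naive precursors are rare, and memory cells expand sooner, so I expect a minor contribution in vaccinated donors.

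Next, the telomeres themselves can change in culture. A week of division costs roughly a few hundred bases at most, offset by activation-induced telomerase. Both responder populations undergo this, then share the same hybridisation and standard, so a consistent gap is unlikely to arise here.

I would therefore explain the difference by replicative history. Vaccinia was cleared, leaving largely resting memory cells that retain telomere length. Cytomegalovirus persists and reactivates, repeatedly driving division and erosion. That conclusion applies to the CD4+ memory cells still able to proliferate on recall.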